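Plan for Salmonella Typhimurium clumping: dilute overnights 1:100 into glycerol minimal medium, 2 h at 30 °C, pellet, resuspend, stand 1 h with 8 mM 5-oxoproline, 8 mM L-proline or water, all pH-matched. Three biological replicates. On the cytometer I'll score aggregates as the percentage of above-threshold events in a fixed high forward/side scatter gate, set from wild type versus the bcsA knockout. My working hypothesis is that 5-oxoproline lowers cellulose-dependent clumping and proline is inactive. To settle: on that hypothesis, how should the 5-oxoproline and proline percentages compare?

I first wonder what the additions do besides signalling. Matching the pH removes the acid effect of 5-oxoproline and leaves roughly 8 mM counterion, which is small beside the salts in minimal medium. Proline is also a nutrient and could alter cell size, but an hour at 30 °C is unlikely to push many single cells into a gate set for aggregates.

Next I consider handling. Pelleting presses cells together, while resuspension and the cytometer's flow pull them apart. These steps affect every arm alike, and the difference between wild type and the bcsA knockout shows whether cellulose-dependent clumps survive them. Standing lets large clumps settle, so I would mix each tube gently just before sampling.

Finally, each clump counts as one event, so could breaking large clumps into smaller ones raise the percentage? That would require fragments to stay within the gate while releasing few single cells. Reduced cohesion should more usually remove gated events and add singles to the denominator, both of which lower the score.

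On my hypothesis, 5-oxoproline should give a lower aggregate percentage than proline, shifted towards the bcsA knockout, while proline should be about the same as water.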